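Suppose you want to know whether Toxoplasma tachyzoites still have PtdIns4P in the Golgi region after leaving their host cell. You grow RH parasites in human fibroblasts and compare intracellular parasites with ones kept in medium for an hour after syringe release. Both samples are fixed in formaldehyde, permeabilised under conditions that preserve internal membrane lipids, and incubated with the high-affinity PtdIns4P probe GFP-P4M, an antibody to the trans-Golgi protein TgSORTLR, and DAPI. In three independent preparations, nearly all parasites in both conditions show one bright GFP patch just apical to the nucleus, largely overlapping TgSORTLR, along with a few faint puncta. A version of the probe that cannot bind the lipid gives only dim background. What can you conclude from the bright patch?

You have a bright patch just apical to the nucleus, in nearly every parasite, in three preparations. Strictly, that light marks where GFP-P4M stayed after washing, so let us work out what could have held it there or mimicked it.

A crowded, fixed organelle might trap protein nonspecifically, or glow by itself. Either effect should also appear with the probe that cannot bind lipid, and that gives only dim background. With the same staining and imaging, this control also answers the worry that the TgSORTLR label leaks into the green channel, or that DAPI in the nearby apicoplast is being mistaken for GFP.

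Could another lipid be holding the probe? P4M recognises the PtdIns4P headgroup through a selective pocket. If it were simply following negative charge, I would expect prominent labelling of other acidic membranes, including the parasite periphery. A single patch overlapping an independent trans-Golgi marker fits specific binding much better.

Next comes the probe's high affinity. Expressed in a living cell, such a probe could shield PtdIns4P from phosphatases and preserve the very pool you were asking about. Here it was added after fixation, so it was absent throughout the hour outside the host. Host Golgi lipid is also an unlikely source, since the patch lies at a parasite marker and remains after release. Formaldehyde does immobilise lipids poorly, but your permeabilisation preserves internal membranes, and stray lipid would hardly gather at the same site in almost every cell.

There is a limit to what brightness means, however. The probe reports accessible lipid, and a tight binder could still give a strong patch after a partial decline. Nor can a fixed image distinguish lipid that persisted from lipid that was continually replaced. Neither point affects a question about presence.

You can conclude that tachyzoites still have PtdIns4P in the trans-Golgi region one hour after syringe release, as they do inside the host cell. I am confident in that reading without further controls, provided you do not extend it to a claim that the amount is unchanged.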